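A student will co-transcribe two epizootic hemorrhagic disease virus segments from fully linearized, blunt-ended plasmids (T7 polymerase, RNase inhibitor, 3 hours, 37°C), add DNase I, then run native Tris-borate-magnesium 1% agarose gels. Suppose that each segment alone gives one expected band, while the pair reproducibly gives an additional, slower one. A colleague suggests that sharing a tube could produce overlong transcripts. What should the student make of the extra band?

The extra band is good evidence that the two segment RNAs associate into a complex, most likely by intermolecular base pairing.

Overlong T7 transcripts usually come from incompletely cut plasmid, from templates with 3′ overhangs, or from the polymerase extending an RNA that has folded back on itself. These templates are fully linearized and blunt, so the polymerase should run off at the intended end. Self-extension would also occur in the single-segment reactions, yet each gives one band of the expected size. Adding a second template provides no likely route to a new, discrete, longer transcript, and DNase treatment makes leftover template an unlikely explanation.

By contrast, a native gel containing magnesium preserves RNA–RNA contacts, and two RNAs held together migrate more slowly than either alone. A reproducible band that needs both partners is just what that predicts.

The student can report an interaction between the segments in vitro, quantify the fraction of RNA shifted, and go on to map the contact with antisense oligonucleotides or deletions.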